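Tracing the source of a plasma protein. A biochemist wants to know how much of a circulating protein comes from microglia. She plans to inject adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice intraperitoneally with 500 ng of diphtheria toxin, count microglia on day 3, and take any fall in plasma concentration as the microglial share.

That subtraction could include other cells' contributions. In these mice, 500 ng removes lung interstitial macrophages and some lung monocytes as well as reducing microglia, whereas 50 ng depletes the interstitial cells and spares microglia.

She should take lung loss for granted, count those cells at 24 hours, and try a 50 ng group, confirming its microglia remain intact. Each dose needs toxin-treated, receptor-negative littermates. How well this control works is unsettled, and a fall unique to 500 ng need not be microglial. She should assign a microglial share only after validating a more selective depletion.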